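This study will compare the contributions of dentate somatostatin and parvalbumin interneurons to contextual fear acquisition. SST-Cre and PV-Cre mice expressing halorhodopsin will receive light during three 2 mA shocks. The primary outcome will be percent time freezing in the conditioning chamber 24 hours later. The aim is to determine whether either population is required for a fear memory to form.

Mice shocked during dentate somatostatin silencing retain a fear association that is expressed when the silencing recurs. Reduced laser-off freezing will therefore not suffice to show failed acquisition. Repeated dentate parvalbumin silencing does not evoke novel-context freezing, but results are mixed across labs, so we will test both lines.

Each line will include fluorophore-only and no-light opsin training controls, and all mice will have a pre-training session of 3 minutes off and 3 on. Testing will cover the conditioning chamber and a novel chamber in counterbalanced order, with 5 minutes off, 3 on and 2 off at training light settings.

Recall will be scored over the first 3 minutes in the conditioning chamber. The light response will be percent freezing during illumination minus that in the preceding 2 minutes, compared between groups.

A reversible increase in either chamber, restricted to light-trained opsin mice, will be reported as a stored fear association of undetermined content. Low recall with no increase in either, given confirmed silencing and control learning, will be reported as compatible with impaired formation or consolidation.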